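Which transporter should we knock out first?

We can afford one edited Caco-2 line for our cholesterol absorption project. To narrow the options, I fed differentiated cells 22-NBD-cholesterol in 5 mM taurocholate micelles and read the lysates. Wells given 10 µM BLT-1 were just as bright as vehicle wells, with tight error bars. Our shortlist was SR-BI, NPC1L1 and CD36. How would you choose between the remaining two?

Most people would repeat the plate, then cross off SR-BI. Keep it listed, because NBD can miss its activity however often you repeat. Rerun BLT-1 versus vehicle with 21-methylpyrenyl-cholesterol in parallel wells. Expect that tracer to lose over 60% while NBD stays flat, which would make SR-BI a strong knockout candidate.

Labs get mixed results, so let your own comparison decide. Also check NBD against carriers, ezetimibe and transporter knockdown before treating it as passive. High-dose ezetimibe (Caco-2) and SR-BI deletion (mouse macrophages) can both reduce its uptake.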